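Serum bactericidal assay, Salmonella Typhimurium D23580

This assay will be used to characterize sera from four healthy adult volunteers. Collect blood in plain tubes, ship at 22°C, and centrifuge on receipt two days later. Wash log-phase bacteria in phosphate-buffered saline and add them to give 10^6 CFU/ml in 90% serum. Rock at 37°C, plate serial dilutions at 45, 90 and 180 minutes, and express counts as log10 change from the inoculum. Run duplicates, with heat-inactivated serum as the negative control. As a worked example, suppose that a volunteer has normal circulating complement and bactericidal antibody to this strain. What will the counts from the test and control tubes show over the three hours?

The wrong answer to consider is a competent donor appearing unable to kill. The heat-inactivated control would not expose this, because bacteria grow in it whether or not the original complement was intact. Working backwards, the unmonitored step is the two days that the blood spends on the clot at 22°C.

Antibody is stable over that interval. Complement undergoes some activation during clotting and storage, which can greatly raise activation fragments while consuming only a small part of the functional pool. Its familiar heat lability applies at 56°C, and decay in undiluted serum at 22°C is far slower. The assay also uses 90% serum against only 10^6 CFU/ml, leaving substantial reserve. Most of the activity would have to disappear to abolish killing, whereas a modest loss is likely, perhaps slowing the early decline slightly. Overheating in transit would be a different matter, but is outside the stated conditions.

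Prolonged contact with the clot also depletes glucose and may release some haemoglobin. Neither should disable complement or prevent Salmonella from growing, and both tubes share these changes.

The test counts should therefore fall progressively. As rough estimates, there will be little change to half a log of killing at 45 minutes, about one log at 90 minutes, and one to three logs at 180 minutes, leaving around 10^3 to 10^5 CFU/ml. The heat-inactivated control should hold steady briefly and then rise by roughly one log, to around 10^7 CFU/ml. The volunteer should be correctly classed as having bactericidal serum despite the delayed separation.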